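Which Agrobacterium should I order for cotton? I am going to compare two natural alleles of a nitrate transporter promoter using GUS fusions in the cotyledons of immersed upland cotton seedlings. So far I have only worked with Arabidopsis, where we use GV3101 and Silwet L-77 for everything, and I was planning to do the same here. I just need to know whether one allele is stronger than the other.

Order EHA105, and swap the Silwet for 0.01% Tween 20. Both additives increase signal, but Silwet also sharply increases the wound marker GhWRKY40, and Tween does not.

Your usual strain could leave you short of signal. In these cotyledons, GV3101 reaches about a tenth of LBA4404's activity and EHA105 about a quarter, although promoters other than GhGPX1 may show much smaller gaps. The price of LBA4404 is the strongest marker induction of the three. Run both alleles in EHA105, and try LBA4404 only if they sit near background and stress would not muddle your comparison.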